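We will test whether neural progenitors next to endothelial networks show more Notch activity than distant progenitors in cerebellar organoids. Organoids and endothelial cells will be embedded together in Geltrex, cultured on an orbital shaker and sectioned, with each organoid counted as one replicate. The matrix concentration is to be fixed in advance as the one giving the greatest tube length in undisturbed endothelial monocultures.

The monocultures lack both tissue and shaking, so they will not determine our gel. Endothelial cells that barely connect alone in 80% Geltrex still form surface networks on cerebral organoids embedded in it. At 60%, branching generally increases, but droplets break easily during collection and shaking, threatening our replicates.

Cerebellar tissue might respond differently, so we will compare breakage and CD31 networks in about ten organoids per concentration. The signaling analysis will use 80% unless the 60% droplets tolerate our handling and give better networks on those organoids.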